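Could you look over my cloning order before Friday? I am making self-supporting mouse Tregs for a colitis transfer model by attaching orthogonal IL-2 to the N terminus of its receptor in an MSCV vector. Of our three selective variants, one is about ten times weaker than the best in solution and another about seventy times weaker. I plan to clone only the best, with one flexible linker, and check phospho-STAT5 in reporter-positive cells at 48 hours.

Please clone all three. My provisional bet is on a weaker one, because permanent attachment can reverse the soluble ranking and leave your strongest ligand near baseline. The evidence is narrow, so test it directly.

1. Combine each variant with glycine-serine and CD25-derived linkers covering your modeled gap, about 15–26 residues for 41 Å. The best linker depends on the ligand.
2. Remove IL-2, keeping starved and fed controls. Read phospho-STAT5 at 15–18 hours after transduction and on day three, including in untransduced neighbors.
3. Decide by enrichment: divide the reporter-positive fraction on withdrawal day five by day one's. Confirm with Bcl-2 and dye dilution. Your single reading could pass a construct that cannot sustain cells.
4. For failures, check Socs2, Cish and transgene RNA. A fading peak with feedback genes induced suggests shutdown. No peak and no induction despite expression calls for comparing surface and total fusion.
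5. Before transfer, verify responses to native IL-2 and related gamma-chain cytokines. Restrict expression, perhaps by Foxp3 knock-in, since supported conventional cells could worsen disease.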